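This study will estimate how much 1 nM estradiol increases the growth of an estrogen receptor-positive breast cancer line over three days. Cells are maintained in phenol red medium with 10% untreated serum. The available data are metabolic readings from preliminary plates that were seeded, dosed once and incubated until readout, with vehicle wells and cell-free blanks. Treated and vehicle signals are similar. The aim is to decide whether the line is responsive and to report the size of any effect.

A quick reading would label the line unresponsive, or its receptors saturated by the medium, when the culture conditions may have hidden a response. Ordinary medium with 10% serum holds roughly 7 pM estradiol, and phenol red has little effect. In unchanged wells, however, secreted factors accumulate that drive growth and mask stimulation. Extra hormone, repeat doses and top-ups do not remove them. The primary estimate will therefore come from sparse cultures whose medium is fully exchanged daily.

**Culture.** Cells will be plated at 10,000 cells/mL and left overnight. Seeding medium will then be withdrawn completely, a few wells at a time, and immediately replaced with warm, fresh medium containing 1 nM estradiol or equal solvent. Every treated and vehicle well will be exchanged again at 24-hour intervals.

**Pilot.** Daily exchange and unchanged medium will each be run at 10,000 and 50,000 cells/mL, with readings on days two and three. Final conditions must sustain the response and remain subconfluent. Because support for this design comes from one laboratory and few lines, no particular gain will be assumed.

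**Calculation.** The response will be (treated − blank)/(vehicle − blank), with a value of 1 indicating no stimulation. Each density, schedule and time point will use its own vehicle, since exchange tends to slow control growth.

**Quality checks.** Wells will be inspected to separate slow growth from cells lost during aspiration. Cell counts will be used to confirm metabolic results.

**Test of cause.** Additional wells will receive one-fifth volume of filtered three-day conditioned medium at each exchange, and comparison wells will receive the same amount of fresh medium. A reduced response will support suppression by secreted factors.

**Interpretation.** Inhibition by fulvestrant will not be accepted as proof of saturation. Antiestrogen effects will be assessed separately because sparse seeding and exchange weaken them, and any question requiring estrogen deprivation will use stripped serum.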